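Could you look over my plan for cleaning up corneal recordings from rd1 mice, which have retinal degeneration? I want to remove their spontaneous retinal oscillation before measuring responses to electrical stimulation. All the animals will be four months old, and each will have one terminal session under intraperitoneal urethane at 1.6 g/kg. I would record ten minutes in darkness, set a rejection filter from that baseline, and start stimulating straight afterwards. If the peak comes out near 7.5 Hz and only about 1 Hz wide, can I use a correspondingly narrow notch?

Yes, use the narrow notch. Your baseline and stimulation data will come from the same mouse in the same urethane session, so the baseline describes the rhythm you need to remove.

Trouble arises when settings move between anaesthetics. In adult rd1 mice, the corneal peak lies near 7-8 Hz and is about 1 Hz wide under urethane, but lies at roughly 10-15 Hz and is 5 Hz wide under ketamine/xylazine. A notch built for the first is too low and too narrow for the second. Which better resembles the waking rhythm is unsettled, but your filter will never meet an awake recording.

Cut each dark baseline into five-second epochs and average their power spectra. Fit the log power as a smooth background plus Gaussian peaks, and read off the centre and width of the retinal peak. Centre the notch there, make it wide enough to cover the peak, and apply it to that animal's stimulation traces. Urethane suits a long session like yours, so go ahead as planned.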